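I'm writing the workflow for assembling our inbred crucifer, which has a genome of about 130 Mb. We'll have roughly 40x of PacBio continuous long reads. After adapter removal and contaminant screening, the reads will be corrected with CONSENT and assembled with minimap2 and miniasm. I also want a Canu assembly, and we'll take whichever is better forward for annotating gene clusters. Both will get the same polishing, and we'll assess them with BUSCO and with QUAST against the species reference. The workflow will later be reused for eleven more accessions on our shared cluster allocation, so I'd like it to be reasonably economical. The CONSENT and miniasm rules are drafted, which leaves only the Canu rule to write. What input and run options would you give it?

There are two places the Canu rule could draw from: the screened reads, or the CONSENT output. The second is tempting because correction is usually Canu's most expensive stage, and you will already have paid for it once.

What matters is what happens to reads from your gene clusters on the way. Correction rebuilds each read from those that overlap it, and in a tandem array some of those come from neighbouring copies. Differences between paralogues can be averaged away, and poorly supported ends can be lost. Canu separates repeats using just such small differences, and cannot recover them once they are gone. Its own correction carries some of the same risk, but it selects its supporting overlaps differently. If both assemblers receive CONSENT reads, they could inherit the same collapse, and polishing is unlikely to restore a missing copy. BUSCO would hardly notice, while in QUAST it could pass for a real difference from the reference.

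Passing CONSENT reads in as raw would keep that risk and save nothing, since they would be corrected twice. Subsampling is no help either, because Canu aims to correct the longest 40x by default, and that is all you have. The line is inbred, so you don't need settings for separating haplotypes, and coverage isn't low enough to call for looser error rates.

As for cost, about 5 Gb of reads is a modest Canu job, though twelve would add up. The first accession will show you the real cost and which route does better, so the larger saving is to run only that route on the other eleven.

I'm fairly confident the best input is the adapter-trimmed, contaminant-screened reads from before CONSENT. With Canu 2, use `canu -p {sample} -d {outdir} genomeSize=130m -pacbio {screened_reads}`, leaving correction, trimming and assembly at their defaults. If your workflow manager submits the job, add `useGrid=false` with `maxThreads` and `maxMemory` matched to the rule's allocation, so that Canu doesn't submit its own jobs and return before the assembly exists.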